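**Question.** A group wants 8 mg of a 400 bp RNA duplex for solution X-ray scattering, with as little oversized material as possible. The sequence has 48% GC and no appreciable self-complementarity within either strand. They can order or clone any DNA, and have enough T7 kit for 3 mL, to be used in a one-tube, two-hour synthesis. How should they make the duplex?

**Model answer.** Strands folding into hairpins instead of pairing would be the usual concern, but these have little self-complementarity.

The harder matter is that two products must be read from one sequence in opposite directions. If both jobs share a physical template, the enzymes approach head-on and probably obstruct each other. Giving each its own stretch to read removes those encounters.

The customary template, one target between inward-facing T7 promoters, creates exactly this conflict. It gives roughly 0.7 mg/mL at this length, so the kit would be exhausted at about 2 mg.

They should use outward-facing promoters, each transcribing its own target copy, which yield some three- to sevenfold more in vitro. The promoters go about 225 bp apart, and both copies carry the sense sequence on the top strand, so that one supplies antisense RNA and the other sense.

The ends matter for a separate reason. Run-off transcription keeps the yield advantage but produces more apparent multimers, which would distort scattering. They should therefore place three tandem terminators beyond each copy, cut only in the backbone, and remove template and single-stranded tails with DNase and RNase T1 before purification. About 4 mg/mL is a reasonable expectation. A 20 µL pilot with 250 fmol of template, checked on a native gel for full-length product and slower bands, should fix the final volume.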